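It is easy to read a living, unbleached coral as an unstressed one. However, the solvent dimethylformamide can make a coral expel its digestive filaments, for unknown reasons, at doses that leave survival and colour normal.

Similarly, weak diffraction from motor proteins on microtubules suggests that few are attached. But diffraction requires orderly spacing, so plentiful, wobbling motors also give little signal. Both measurements demand more than the state they are meant to detect.

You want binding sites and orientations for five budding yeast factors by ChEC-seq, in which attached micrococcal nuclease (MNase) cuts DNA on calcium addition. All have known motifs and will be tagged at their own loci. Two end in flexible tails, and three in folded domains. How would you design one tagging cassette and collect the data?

Start by matching the parts.

| Case | State of interest | Signal also needs | Mistaken verdict |
|---|---|---|---|
| Coral | Stress | Bleaching or death | Unharmed |
| Motors | Attachment | Order | Sparse |
| Factors | Binding | MNase contacting DNA | Unbound |

A folded domain may hold MNase away from DNA, which probably explains why an eight-residue linker can abolish cutting. With corals and motors you would score something else. Here you can keep the readout and help it succeed.

- Use about 33 mostly hydrophilic residues, including 3×FLAG, between factor and MNase. This is a working default from only a few proteins.
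- Don't count on shortening to sharpen cuts or expose orientation. Tag the terminus nearest DNA, and look for one-sided cutting at strong motifs.
- Call sites and orientation at about 30 seconds, and verify late, poor-motif peaks by another method.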